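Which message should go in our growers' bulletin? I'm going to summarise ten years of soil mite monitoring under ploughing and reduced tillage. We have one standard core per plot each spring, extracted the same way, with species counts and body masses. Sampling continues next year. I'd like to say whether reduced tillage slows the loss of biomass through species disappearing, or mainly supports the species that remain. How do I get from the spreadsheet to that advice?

First you need to know how much apparent disappearance occurs with no time passing. A core can miss resident mites, and the treatments may differ in that respect. Subtracting a year-shuffled null with fixed totals would take away real decline as well.

Randomly divide each core's N mites in two, drawing one portion's size from a Poisson distribution with mean N/2 and keeping both nonempty. Split their biomass difference into species found only in the first, only in the second, and in both. That's lag zero. Reuse these halves for every between-year comparison. Regress each component's signed square root on lag, tillage and their interaction, with plot, starting year and comparison year as random effects.

Whether halves capture the noise between soil cores is untested, so take duplicate cores in several plots next spring. Pool and repeatedly split each pair. Keep halves if the duplicates' losses and gains fall within that range, and switch to true replicates if they're consistently bigger. Base the bulletin on the treatment difference in slopes, requiring it to persist without lag zero for the unreplicated years.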